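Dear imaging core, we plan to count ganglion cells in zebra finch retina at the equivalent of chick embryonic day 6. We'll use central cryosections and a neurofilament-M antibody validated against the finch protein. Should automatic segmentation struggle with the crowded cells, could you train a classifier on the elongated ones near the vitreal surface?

Antibody recognition is the usual concern in a new species, but your validation covers it.

Recognising a protein doesn't establish which cells make it, however, and in unsurveyed tissue several types may. In mouse colon, for example, certain macrophages pass the standard marker test for dendritic cells. In chick retina, all classes of neuronal precursor briefly express neurofilament-M and RA4, and some share the shape and position you describe. We suspect that a finch classifier would learn to overcount.

Please try the chick alternative, counting Islet1-positive nuclei without Prox1. At this age, also remove choline acetyltransferase-positive cells, since the earliest cholinergic amacrines otherwise qualify. To validate it in finch, send pilot sections co-stained for Brn3a or AP2α. Retained cells should mostly have the former, a ganglion cell marker, and lack the latter, an amacrine marker.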